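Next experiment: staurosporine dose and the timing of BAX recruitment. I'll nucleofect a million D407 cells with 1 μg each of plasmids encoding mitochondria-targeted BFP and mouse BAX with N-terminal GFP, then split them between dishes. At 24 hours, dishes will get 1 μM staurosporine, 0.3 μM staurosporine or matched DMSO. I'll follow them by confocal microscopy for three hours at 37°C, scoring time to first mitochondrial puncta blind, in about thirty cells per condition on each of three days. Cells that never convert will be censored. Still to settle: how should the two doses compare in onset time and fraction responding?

I first want to know whether the cells will really see two different doses. Staurosporine binds many kinases at nanomolar concentrations, so both might look saturating. Inside cells, however, it competes with millimolar ATP, which pushes effective concentrations much higher, and apoptosis commonly remains dose dependent between 0.3 and 1 μM. Nor should the drug run out. Assuming 2 mL of medium, the lower dose supplies 600 pmol, against roughly a few to tens of picomoles of kinase in a few hundred thousand cells.

Next I wonder whether GFP-BAX misrepresents native BAX. The 27 kDa tag outweighs the 21 kDa protein, but its N-terminal position leaves the C-terminal membrane anchor free, and this arrangement normally stays largely cytosolic until apoptosis begins. Overexpression could advance onset or cause spontaneous puncta. To erase the comparison, it would have to drive conversion largely independently of the drug, which the DMSO dishes would expose. Splitting one nucleofection also gives both doses the same expression distribution. I would expect some shift in absolute timing, but no reversal of the order.

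Then I compare the clocks. Drug entry takes minutes, commitment takes roughly one to several hours, and puncta develop over minutes to tens of minutes once recruitment starts. Dose should mainly affect the long wait before recruitment. Three hours will probably miss a good share of slow responders, especially at 0.3 μM, but censoring handles that provided I don't average onset only among converters.

I expect 1 μM to give earlier puncta and a larger fraction responding by three hours, 0.3 μM to give later onset with more censored cells, and DMSO to give few conversions. I would compare Kaplan–Meier curves and the fraction converted at 180 minutes, reporting the median as not reached if fewer than half convert. A smaller fraction at 0.3 μM may simply reflect delay, since those cells could respond later.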